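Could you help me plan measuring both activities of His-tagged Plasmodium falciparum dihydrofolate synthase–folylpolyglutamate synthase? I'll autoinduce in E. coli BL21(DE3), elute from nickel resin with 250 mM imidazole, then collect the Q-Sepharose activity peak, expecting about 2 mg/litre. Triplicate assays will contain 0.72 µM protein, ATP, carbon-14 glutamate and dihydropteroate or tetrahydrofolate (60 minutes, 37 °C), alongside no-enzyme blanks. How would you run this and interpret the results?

Run it as planned, and assign blank-subtracted incorporation with dihydropteroate to dihydrofolate synthase activity, and that with tetrahydrofolate to folylpolyglutamate synthase activity.

Remove the imidazole, and assay with roughly 5 mM ATP, 10 mM MgCl2, 1 mM labelled glutamate, 100 µM folate substrate, potassium salt and DTT. Keep the reduced substrates fresh and shielded from light. Separate product from free glutamate on anion-exchange paper, and quantify against carbon-14 standards. Use a short time course to confirm that 60 minutes is in the linear range. Divide micromolar glutamate incorporated by 0.72 µM and 60 minutes to get turnover per minute; 10 µM would give 0.23 per minute.

E. coli FolC catalyses both reactions, but it is untagged and expressed at low native levels. It would have to survive nickel washing and then co-elute on Q-Sepharose. Against milligrams of recombinant protein, the remaining trace is very unlikely to explain micromolar product formation, so you can reasonably attribute clear activity in both assays to the parasite enzyme.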